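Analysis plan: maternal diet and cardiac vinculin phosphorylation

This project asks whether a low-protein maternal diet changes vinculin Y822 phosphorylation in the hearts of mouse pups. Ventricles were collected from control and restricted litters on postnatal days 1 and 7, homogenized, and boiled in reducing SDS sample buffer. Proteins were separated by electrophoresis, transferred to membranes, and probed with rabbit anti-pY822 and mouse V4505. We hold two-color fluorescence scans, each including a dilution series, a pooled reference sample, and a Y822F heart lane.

Normalizing to total vinculin is misleading when the total antibody cannot see the phosphorylated molecules. That happens with V4505 in fixed sections of developing heart, where it misses cytoplasmic pY822 puncta, possibly because of the protein's conformation. Our samples were denatured before either antibody was applied, so the folding and binding partners present in tissue no longer govern access. We will therefore use standard band normalization.

1. We will confirm that the phospho-band runs at vinculin's position and is absent from the Y822F lane.

2. Both bands will be measured with local background subtraction, within the linear range shown by the dilution series.

3. For each lane, we will divide the pY822 signal by the V4505 signal, then divide that value by the same ratio for the membrane's pooled reference.

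4. Ratios will be averaged within each litter and age, and diets will be compared with the litter as the experimental unit.

Results will be reported as relative phosphorylation, since antibody signals alone do not give an absolute percentage.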